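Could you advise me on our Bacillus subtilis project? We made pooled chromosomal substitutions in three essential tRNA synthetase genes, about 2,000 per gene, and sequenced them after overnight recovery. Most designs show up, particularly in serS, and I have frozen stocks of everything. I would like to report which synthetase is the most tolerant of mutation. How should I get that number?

Defective variants of essential genes can remain detectable well after recovery, and how long they last depends on the gene. Your serS pool might simply be the slowest to lose them, so I would grow all three further before ranking anything.

Revive generous aliquots overnight and take a generation-zero sample. Run three cultures per library at an OD600 no higher than 0.5, carrying over roughly 1,000 edited cells per variant. Add up log2(final OD/starting OD) across transfers, and sequence at 5, 10 and 15 generations with similar depth per variant.

The deciding step is to plot, for each gene, the share of edits below about ten reads against generations. Pick a single time at which all three curves are nearly flat. The 15-generation guide rests on limited E. coli evidence, so keep going if any of yours still climbs.

Report substitutions present at that time over substitutions designed, together with the fall from your overnight figure. Flag survivors whose frequencies are dropping steeply, since they may be impaired or still disappearing.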